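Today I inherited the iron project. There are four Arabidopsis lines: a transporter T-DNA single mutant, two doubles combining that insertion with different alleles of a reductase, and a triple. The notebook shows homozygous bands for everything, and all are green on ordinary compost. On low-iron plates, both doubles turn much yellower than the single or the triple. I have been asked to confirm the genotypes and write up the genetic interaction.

The natural first move is to sequence the single mutant and let it stand for the family, since flanking DNA rarely recombines away. But that assumes the original stock was uniform. Its plants could have carried different rearrangements beside the insertion while giving identical bands and staying green on compost. Even the agreement between doubles is weak comfort, as both could have inherited the same rearrangement.

So I need four sets of long reads and four locus assemblies, from the seed batches actually plated, with founders noted. I will plot window depth over the genome median for several hundred kilobases either side. Around 1 is normal, 1.5 suggests a heterozygous duplication, and 2 a homozygous one. Split reads should show its ends and orientation.

Any variant gets a breakpoint PCR, so I can screen individuals and follow it against yellowing. I will also plate the parental stock on low iron and look for distinct classes. The interaction claim waits until I have rebuilt a double with an independent transporter allele.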